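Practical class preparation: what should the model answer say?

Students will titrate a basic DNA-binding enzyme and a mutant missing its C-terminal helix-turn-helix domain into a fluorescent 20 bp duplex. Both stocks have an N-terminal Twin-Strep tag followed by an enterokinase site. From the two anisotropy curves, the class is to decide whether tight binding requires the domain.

The detail to catch is that both curves will come from tagged protein on one short probe. Matching tags look like a control, yet in at least one such enzyme this tag makes the mutant appear severalfold weaker, although untagged it holds 20 bp DNA no less tightly than the intact protein. A real deficit emerges on longer DNA, which only the intact enzyme binds better.

The simplest fix is to supply untagged stocks, purified alike and cleared of nucleic acid, with 20, 40 and 60 bp probes at 1 nM.

If you need the tagged stocks, check them beforehand:

1. Digest half of each with enterokinase, verify complete cleavage, and mock-treat the remainder.
2. Titrate all four samples against the 20 and 60 bp probes.
3. Calculate Kd(mutant)/Kd(intact) for each treatment and probe.
4. Keep the tagged pair if cleavage leaves the ratio unchanged within error on both probes. Otherwise, issue cleaved protein.

Students proposing cell experiments should include fusions at both termini in turn. Write the model answer to credit the domain only with defects that persist without the tag, naming the DNA lengths concerned.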